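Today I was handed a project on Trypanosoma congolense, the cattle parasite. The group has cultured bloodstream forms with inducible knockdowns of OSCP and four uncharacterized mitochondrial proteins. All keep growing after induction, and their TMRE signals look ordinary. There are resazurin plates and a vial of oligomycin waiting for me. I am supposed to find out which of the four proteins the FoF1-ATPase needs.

I can't clear any gene on those signals. In bloodstream T. brucei, the enzyme has so much reserve that most of a subunit can vanish unnoticed. Oligomycin is tempting, but I might get only a twofold shift from a strong knockdown and miss anything milder.

I would rather restrict the enzyme's ATP supply by blocking the ADP/ATP carrier with carboxyatractyloside. In T. brucei, that can give a shift of tenfold or more. The evidence is thin even there, and I can't assume it carries across species.

So I'll first run both drugs on OSCP and parental cells, with and without about four days of induction. I need ten threefold-spaced doses, paired cultures on one plate, and drug-free wells for each. Carboxyatractyloside may have to reach millimolar levels, so I must check price and solubility.

I'll calculate EC50(uninduced)/EC50(induced) and keep whichever drug best separates OSCP from parental scatter. Candidates exceeding that scatter will get blue native immunoblots and permeabilized-cell safranin O assays. I'll blot for the carrier too, since losing it could mimic a hit.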